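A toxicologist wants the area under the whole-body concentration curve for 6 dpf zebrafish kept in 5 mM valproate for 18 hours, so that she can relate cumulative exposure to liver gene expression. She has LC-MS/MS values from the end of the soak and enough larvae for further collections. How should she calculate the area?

Internal concentration follows dC/dt = ku × Cbath − ke × C. A plateau at ku × Cbath/ke is guaranteed only with fixed uptake and elimination constants. If ku falls or ke rises, C can decline.

For valproate, anticipate only 1–3% of bath, running roughly 1 : 3 : 1 at 5 min, 1 h and 18 h. Treating the endpoint as a plateau would then underestimate exposure.

Laboratories disagree, so check the shape at 5 and 30 min and 1, 3, 8 and 18 h. Starting from zero, sum (C1 + C2) × (t2 − t1)/2 across intervals.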